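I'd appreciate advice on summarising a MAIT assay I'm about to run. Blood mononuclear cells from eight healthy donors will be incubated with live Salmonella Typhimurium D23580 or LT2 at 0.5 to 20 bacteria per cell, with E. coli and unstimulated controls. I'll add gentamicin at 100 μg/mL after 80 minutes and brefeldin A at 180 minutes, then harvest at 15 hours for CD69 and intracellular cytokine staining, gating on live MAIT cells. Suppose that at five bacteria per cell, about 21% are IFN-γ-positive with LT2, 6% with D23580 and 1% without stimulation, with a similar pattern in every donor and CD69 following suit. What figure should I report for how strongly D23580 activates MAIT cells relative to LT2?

The 1% of MAIT cells that are positive without stimulation is background in both conditions, so subtract it before comparing. That leaves 20 percentage points for LT2 and 5 for D23580, giving a ratio of 0.25. The uncorrected ratio, 6/21 or about 0.29, slightly understates the difference.

Since each donor is tested with both strains, calculate this ratio within each donor using their own unstimulated well, then give the geometric mean and 95% confidence interval across the eight. Show the paired percentages and the full dose curves alongside it, because the ratio may vary with dose. The consistency between donors and the matching CD69 pattern support describing the result as weaker activation, with the number itself referring to the frequency of IFN-γ-positive cells.

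Report that, at five bacteria per cell, D23580 elicits about 25% of the background-corrected MAIT IFN-γ response to LT2, which is a roughly fourfold lower response.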